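Centrifuging broken yeast cells is meant to reveal which proteins belong to stress granules. I read today that a protein visible in foci after mild heat can be absent from the pellet while standard markers remain. Its association probably disintegrates during lysis, so recruitment wrongly appears to require severe heat.

I also read about formate hydrogenlyase, a bacterial enzyme complex. Purified under a hydrogen-containing atmosphere, it retains excellent hydrogenase activity but almost none of one loose subunit, possibly because hydrogen weakens the contact. Both preparations pass their quality checks while missing something fragile. That bears on my next job.

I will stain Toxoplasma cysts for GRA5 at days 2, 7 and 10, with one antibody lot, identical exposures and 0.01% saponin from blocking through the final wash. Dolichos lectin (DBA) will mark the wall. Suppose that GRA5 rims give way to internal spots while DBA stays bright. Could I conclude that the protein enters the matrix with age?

I would be inferring natural absence from whatever survives extraction. My long detergent exposure matches the lysis or purification, GRA5 matches the missing protein, and bright DBA is the quality check that cannot vouch for it. Cyst age, like heat severity, could alter how well the association survives. I would undercount rims and might announce a movement that never occurred, so I could not draw that conclusion.

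For GRA5, the loss is established: older cysts are more sensitive, and even 0.01% saponin strips them when it stays in the buffers. My remedy here is shorter exposure. I will apply it for 10 minutes only, then stain and wash without detergent. Rims that survive this but vanish under continuous treatment would indicate extraction. I need both treatments at every age anyway, since pulsed cysts show no DBA wall at days 1 to 3.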